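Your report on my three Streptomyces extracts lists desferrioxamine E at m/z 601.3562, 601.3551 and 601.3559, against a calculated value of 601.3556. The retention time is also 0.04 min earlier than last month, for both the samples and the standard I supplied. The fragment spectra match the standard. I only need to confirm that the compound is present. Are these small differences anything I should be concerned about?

No, those differences are normal, and you can treat desferrioxamine E as confirmed in all three extracts.

The mass errors are +1.0, -0.8 and +0.5 ppm, comfortably inside the usual 5 ppm tolerance. The retention shift is only 2.4 seconds, which is ordinary variation between runs a month apart, and your standard moved with the samples. Together with the matching fragment spectra, that gives you an identification against an authentic standard, so nothing needs rerunning.

For your write-up, you could say: "Desferrioxamine E was identified in all three extracts by accurate mass ([M+H]+, calculated m/z 601.3556, observed within 1.0 ppm) and by agreement of retention time and MS/MS spectra with an authentic standard."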